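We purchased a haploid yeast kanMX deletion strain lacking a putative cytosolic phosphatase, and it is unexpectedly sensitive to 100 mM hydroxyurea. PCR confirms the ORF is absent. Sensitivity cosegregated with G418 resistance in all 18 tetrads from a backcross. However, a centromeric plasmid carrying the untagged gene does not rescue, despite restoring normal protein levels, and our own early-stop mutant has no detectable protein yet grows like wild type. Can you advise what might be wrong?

The deletion is probably disturbing a neighbouring gene, since your stop mutant and failed rescue both argue against the phosphatase.

1. The replacement may have removed a neighbour's promoter, terminator or overlapping sequence, or kanMX transcription may interfere with it. Check SGD, measure both neighbours by RT-qPCR with and without hydroxyurea, and try rescuing with each on a centromeric plasmid.
2. The strain may carry a tightly linked mutation, which 18 tetrads cannot exclude. Remake the deletion in wild type using short homology arms, so you don't transfer flanking mutations. If fresh deletants grow normally, sequence the purchased strain around the locus.

If they are sensitive, make a markerless deletion to distinguish cassette effects from lost DNA. Use the stop mutant for further phosphatase work.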